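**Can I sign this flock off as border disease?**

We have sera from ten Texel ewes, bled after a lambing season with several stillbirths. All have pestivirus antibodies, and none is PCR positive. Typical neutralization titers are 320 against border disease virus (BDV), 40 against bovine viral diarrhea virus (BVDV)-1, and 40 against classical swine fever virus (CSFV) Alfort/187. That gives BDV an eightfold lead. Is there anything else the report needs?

**Best answer**

It needs titers against genotype 2 CSFV. Alfort/187 is genotype 1 and cannot speak for the whole species. Ewes infected with the CSFV-related ovine pestivirus may neutralize it less well than BDV while reaching the thousands against genotype 2. Your numbers fit that infection as well as border disease.

Rerun the sera in parallel, to endpoint, with Diepholz and Catalonia01 beside Alfort/187. Include BVDV-1, BVDV-2, two BDV strains (one local) and, if you can get it, the ovine virus. Another genotype 1 strain is unlikely to help.

For each ewe, keep the highest titer per species, without averaging, and divide the top species by the next. Write "probable BDV" only if BDV still leads at least fourfold across the ewes. If genotype 2 beats BDV and BVDV by that margin, suspect the ovine virus and contact your veterinary authority, since these titers cannot rule out CSFV itself.

The pattern has a narrow evidence base and unknown specificity, so try to sequence RNA from any further stillborn lambs.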